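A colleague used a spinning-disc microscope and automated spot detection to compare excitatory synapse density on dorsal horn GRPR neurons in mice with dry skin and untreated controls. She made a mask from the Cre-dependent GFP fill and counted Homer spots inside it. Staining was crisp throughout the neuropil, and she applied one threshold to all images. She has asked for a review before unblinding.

The marker undermines this comparison on any microscope. Homer is faint or barely detectable at many synapses on GRPR neurons, despite crisp staining around them and undiminished Homer1 mRNA. A shared threshold does not guarantee equal losses, because a change in brightness could masquerade as a change in number. Lowering it admits background.

She should repeat the labelling in both groups, co-injecting Cre-dependent AAVs for PSD95-tagRFP and GFP. A CreERT2 line needs tamoxifen four to five days later, and perfusion follows about 18 days after surgery. Using only traceable dendrites that express both constructs, she should detect tagRFP puncta in spines and shafts, verify a sample by eye, and divide the count by dendritic length.

Most spines should hold a punctum. Staining some sections for Homer will show what proportion of tagged sites her first pipeline missed. The tag may itself miss synapses or alter their size and number, so she should also check apposition to glutamatergic boutons and compare spine density with her GFP-only material.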